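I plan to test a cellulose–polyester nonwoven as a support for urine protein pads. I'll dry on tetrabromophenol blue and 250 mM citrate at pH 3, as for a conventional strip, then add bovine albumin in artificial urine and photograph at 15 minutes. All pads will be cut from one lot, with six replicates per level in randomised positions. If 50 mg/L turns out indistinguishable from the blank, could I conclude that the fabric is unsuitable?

Uneven fabric is the first objection most people would raise, but your randomised replicates will measure that variation.

The harder issue is that you'd be judging a material with a single formulation designed for another. On paper, a dried indicator can underperform at its customary acidity, for reasons nobody has established. A poor result then reflects the combination of recipe, support and sample.

So a failure would show only that this fabric misses 50 mg/L with this buffer, and rejecting it could lose you a good support. Whether the fabric shares paper's preferences is unknown. Your sample matters too, because artificial urine has its own buffering and can override what is dried in the pad.

On filter paper with saline standards, this dye can yield two to three times the slope at pH 4 as at pH 3, while excess citrate reduces it. In artificial urine, however, 250 mM at pH 4 is too weak and can read falsely high. Either 500 mM at pH 4 or dropping to pH 3 restores a slope like that in saline, so your choice may prove reasonable. To find out, run triplicate calibrations on the fabric at pH 3, 4 and 5, with 250 and 500 mM citrate, in both saline and artificial urine. Compare slopes, linear ranges and detection limits, confirm the best condition with spiked samples, and judge the fabric on that condition.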